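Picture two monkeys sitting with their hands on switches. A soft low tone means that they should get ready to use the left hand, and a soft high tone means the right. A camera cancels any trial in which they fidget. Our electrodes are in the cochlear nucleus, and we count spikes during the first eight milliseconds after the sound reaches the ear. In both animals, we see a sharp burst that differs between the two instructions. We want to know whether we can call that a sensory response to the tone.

Now, when would we hesitate? We would hesitate if the burst came late enough for the monkey to have begun a tiny, instruction-specific movement that slipped past the camera. Then we would try decoding the instruction from each animal's leftover motion. But our window closes at eight milliseconds, at the first auditory relay in the brain. The monkey has had no time to turn pitch into a hand command, let alone feel the result. So we compare the counts between tones in the ordinary way and call it auditory tuning.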